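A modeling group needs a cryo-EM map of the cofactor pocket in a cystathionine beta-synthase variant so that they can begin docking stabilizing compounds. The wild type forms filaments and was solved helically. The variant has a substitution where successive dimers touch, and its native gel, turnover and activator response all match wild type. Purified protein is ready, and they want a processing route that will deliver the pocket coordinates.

Docking needs a map, and a map needs picks that match what is in the ice. Consider how each observation arises.

The measured rate is the sum of contributions from free and polymerized dimers. If a fraction f is polymerized, rate = f × filament rate + (1 − f) × free rate. When both forms catalyze and activate alike, f cancels out. Gel bands show which oligomers survive electrophoresis, which does not establish long filaments on grids.

A filament, however, needs many consecutive contacts. If each holds independently with probability p, the mean length is 1/(1 − p) dimers. Weakening a contact can therefore erase long filaments without changing activity.

It follows that this residue's position should set the plan, especially if the variant melts below wild type. Blob-pick dimers first, in a box 1.5–2 times their longest axis, add a larger pick for pairs, and impose no helical symmetry. Add tracing if micrographs or reference-free classes show filaments. Imaging evidence for such losses is limited, so check against identically frozen wild type.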